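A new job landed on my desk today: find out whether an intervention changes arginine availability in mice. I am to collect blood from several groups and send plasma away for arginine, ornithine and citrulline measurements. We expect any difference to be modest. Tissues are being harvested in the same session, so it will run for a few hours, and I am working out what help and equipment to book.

What I need most is a second person with a centrifuge right beside me. Each EDTA tube gets spun immediately, and its plasma is quick-frozen for −80°C storage, with the draw-to-freeze time written down.

I cannot let tubes accumulate while I dissect. In mouse blood left on ice for around two hours, plasma arginine can sink from roughly 100 µM to less than 20, and ornithine can exceed 150 µM, however good the draw looked. Arginase is the likely culprit. Plasma contains it too, so I will request deproteinization promptly after thawing.

Would giving every group the same wait solve this? No, because liver injury raises plasma arginase, and one group might convert faster. Samples also change too unevenly for a correction factor.

The evidence is preliminary and the time course unknown. If waiting proves unavoidable, I will first split blood from several mice per group, compare immediate separation with my longest hold, and accept only a shift much smaller than our expected effect. Before averaging, I will look for individual mice with very low arginine and high ornithine.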